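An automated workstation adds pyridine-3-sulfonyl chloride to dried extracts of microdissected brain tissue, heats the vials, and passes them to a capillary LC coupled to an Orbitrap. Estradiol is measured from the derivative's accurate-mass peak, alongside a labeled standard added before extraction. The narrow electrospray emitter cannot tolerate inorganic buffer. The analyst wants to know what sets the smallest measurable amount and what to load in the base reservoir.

Let n be the amount of estradiol, y the fraction derivatized, and k the response per amount of derivative. The peak area is A = kyn. If quantification requires a minimum area Q, set by constant noise, the smallest measurable amount is Q/(ky). Halving the yield therefore doubles the limit.

For an amount s of labeled standard, the area is kys. The ratio is n/s, so yield cancels and lost sensitivity stays hidden.

Yield is fixed in the vial, whatever the analyzer. Relative to carbonate, the usual organic catalyst, 4-dimethylaminopyridine (DMAP), makes y somewhat under half as large with this reagent and about two-thirds as large with dansyl chloride. Quinuclidine leaves it roughly unchanged. Hence the reservoir should hold quinuclidine free base in acetonitrile, dispensed to neutralize all the HCl. Yield belongs to the pairing of base and reagent, and DMAP remains useful with the activated aryl fluoride MPDNP-F.

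These proportions are thinly documented. To test them, derivatize equal amounts, desalt identically, and calculate 100 × A(quinuclidine)/A(carbonate), which should approach 100%.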